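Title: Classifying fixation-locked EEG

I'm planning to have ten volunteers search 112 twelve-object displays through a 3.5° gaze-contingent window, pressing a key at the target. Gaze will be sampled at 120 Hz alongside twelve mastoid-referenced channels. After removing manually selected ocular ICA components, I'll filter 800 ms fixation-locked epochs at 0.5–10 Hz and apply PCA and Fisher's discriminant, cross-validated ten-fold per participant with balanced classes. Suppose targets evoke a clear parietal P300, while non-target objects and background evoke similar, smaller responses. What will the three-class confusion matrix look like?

Fisher's discriminant separates classes whose average waveforms differ relative to trial-to-trial noise. A P300 is large and slow, so it survives your 0.5–10 Hz filter and should be well represented in the leading principal components. Non-target objects and background evoke similar responses, leaving little to distinguish them.

Could leftover eye signals be what identifies targets? They would have to differ by class and rival the P300 after cleaning. People may well dwell longer on targets, but ocular voltages are mainly frontal, ICA removes much of them, and you have a clear parietal difference for the classifier to use. Any residue from dwelling might add somewhat to target accuracy, but it would push towards the same split of targets versus everything else, so it would not change the matrix's shape.

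With balanced classes, chance is 33%. These are rough estimates, with rows giving the true class, and individual participants will vary considerably with only about a hundred target epochs each.

| True class | Called target | Called non-target | Called background |
|---|---|---|---|
| Target | 70% | 15% | 15% |
| Non-target | 15% | 45% | 40% |
| Background | 15% | 40% | 45% |

Expect overall accuracy of roughly 50–60%, with one strong diagonal cell for targets and a two-by-two block in which non-targets and background are confused almost at random.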